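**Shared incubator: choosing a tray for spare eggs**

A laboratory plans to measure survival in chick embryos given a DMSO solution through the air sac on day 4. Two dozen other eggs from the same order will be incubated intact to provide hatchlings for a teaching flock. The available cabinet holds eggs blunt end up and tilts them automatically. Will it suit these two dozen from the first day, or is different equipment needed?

**When position causes losses.** Early chick embryos that have received DMSO through the air sac die more often if their eggs are then left standing, even for a few minutes. Eggs in that work are injected, sealed and laid down individually, and they are incubated on their sides.

**What applies here.** The two dozen eggs for the teaching flock will stay intact and take no part in the survival comparison. They will have no injected liquid in the air sac, and they will not be suddenly stood on end after developing horizontally. Coming from the same order as the experimental eggs makes no difference. Blunt end up, with turning, is a normal way to incubate them.

**Action.** Check that the tilting mechanism runs, and set the usual temperature and humidity for chicken eggs. Candle on the normal schedule, and move the eggs to hatching baskets at about day 18. There is no need to obtain other equipment, so load the two dozen blunt end up in the available cabinet.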